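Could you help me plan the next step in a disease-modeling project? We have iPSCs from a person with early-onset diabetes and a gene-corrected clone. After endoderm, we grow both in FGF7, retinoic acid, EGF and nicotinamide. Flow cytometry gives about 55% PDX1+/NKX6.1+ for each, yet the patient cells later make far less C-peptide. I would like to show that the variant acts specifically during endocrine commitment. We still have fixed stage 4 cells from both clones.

The customary argument is that equal PDX1/NKX6.1 percentages mean equal starting populations, but those markers cannot reveal an intestinal program running in the same cells. Your medium has no BMP inhibitor, so the clones could already differ in this way before endocrine commitment.

1. Start by staining the stored cells for CDX2, PDX1 and NKX6.1 together, including definitive endoderm as a negative control. Compare the clones on triple-positive cells divided by all PDX1+/NKX6.1+ cells. Bulk CDX2 measurements would mix in NKX6.1-negative cells.
2. If either shows substantial overlap, differentiate both with and without 50 ng/mL Noggin for all of stages 2–4. Verify that each loses CDX2 and retains its progenitors. The evidence for this remedy covers few lines.
3. Induce every group identically. Measure NEUROD1 and NKX2.2 around day three, then C-peptide/NKX6.1. You need these outcomes because lowering CDX2, for example with LDN193189 in stage 2 only, need not restore differentiation.

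If Noggin closes the gap, investigate earlier patterning, without assuming CDX2 is causal. A persistent gap fits your hypothesis, although low CDX2 alone cannot prove the progenitors equivalent.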